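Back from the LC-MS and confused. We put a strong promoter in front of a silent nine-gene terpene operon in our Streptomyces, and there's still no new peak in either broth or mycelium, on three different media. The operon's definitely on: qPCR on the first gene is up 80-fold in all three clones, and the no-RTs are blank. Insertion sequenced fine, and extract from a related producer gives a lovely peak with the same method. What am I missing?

My best bet is that only the front of the operon is on. Your qPCR shows that the promoter fires, but the transcript may stop early or decay unevenly, or the nine genes may be several transcription units. Run qPCR on your existing cDNA for all nine, starting with the terpene synthase, because even co-transcribed neighbors can differ. Use genomic DNA standards, since 80-fold over silent can still be very little. If expression drops off, confirm it with a second amplicon, check gene orientations and intergenic gaps, and add a second promoter there.

If every gene is well transcribed, suspect detection next. The related producer only validates the method for its own compound, and yours could be volatile or ionize poorly. Grow a culture with a 10% dodecane overlay, or extract with hexane without drying down, and run GC-MS beside the parent. This is worth starting now, as it also catches a bare hydrocarbon left by inactive tailoring enzymes.

After that, consider a broken gene or limited precursor. Compare the cluster with the producer's for frameshifts, damaged synthase motifs and a missing prenyltransferase, and check that your insertion left the first gene a ribosome binding site. Complement any defect with the producer's gene. If it all looks intact, overexpress dxs, idi and the appropriate prenyl diphosphate synthase.

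The fallback is to move the cluster into S. albus J1074 or S. coelicolor M1152.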